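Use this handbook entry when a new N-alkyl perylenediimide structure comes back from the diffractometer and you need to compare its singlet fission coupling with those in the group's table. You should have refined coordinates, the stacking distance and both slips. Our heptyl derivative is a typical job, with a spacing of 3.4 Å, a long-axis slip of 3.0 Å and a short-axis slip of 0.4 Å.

1. Look for chain atoms above the partner's π core before deleting anything. Such contacts can change couplings about twofold while leaving excitation energies almost unchanged.
2. Keep the contacting atoms, and at least ethyl, in their crystal positions, because hydrogen and methyl caps both lose the contact.
3. Compare capped and full-chain couplings at one cheap level, since ethyl is only lightly tested. Extend the cap if they differ.
4. Assign a rank only when the gap clearly exceeds that difference, because trimming errors run in either direction and can swap entries.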